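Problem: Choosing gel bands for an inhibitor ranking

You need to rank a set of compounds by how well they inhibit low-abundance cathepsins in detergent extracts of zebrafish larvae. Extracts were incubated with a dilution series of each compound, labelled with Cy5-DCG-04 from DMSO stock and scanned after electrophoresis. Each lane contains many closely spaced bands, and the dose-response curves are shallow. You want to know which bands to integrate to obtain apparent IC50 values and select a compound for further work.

**Likely cause:** Much of the fluorescence may not come from cathepsins. The usual probe is an ethyl ester, which extracts may not convert efficiently to the more selective free acid. Nonspecific bands overlapping a scarce target add signal that your compounds cannot remove, so a good inhibitor can look weak. An E-64 lane reveals this background, but a faint target stays buried in it.

**Remedy:** Hydrolyse the probe and repeat the labelling before fitting any curves.

1. Pipette 8 µl of water, 1 µl of 1 mM probe in DMSO and 1 µl of 100 mM NaOH into a tube, scaling up as needed. The final conditions are 10 mM NaOH and 10% DMSO.
2. Hold the tube at room temperature in darkness for one hour, then use it promptly. Extra time in base can degrade the epoxide and fluorophore.
3. During that hour, prepare extract in 50 mM sodium acetate, pH 5.5, containing 2 mM DTT. Preincubate aliquots for 30 minutes with vehicle, test compound or 10 µM E-64.
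4. Deliver 0.5 µl of probe into each 50 µl aliquot for a final 1 µM. The buffer handles the residual 0.1 mM NaOH.
5. After one hour in the dark at room temperature, stop the reactions by heating in reducing SDS sample buffer. Run equal protein loads and scan.
6. Integrate only E-64-sensitive bands. Calculate remaining activity as (compound signal − E-64 signal) / (vehicle signal − E-64 signal), and fit it against concentration.

**Verification:** The benefit has been seen only qualitatively, in parasite extracts, and your cathepsins may behave differently. Before running the full series, test ester and acid side by side, each with and without E-64. The acid should preserve sensitive bands and diminish insensitive ones. For dim targets, pick the labelling time with the best ratio of competed signal to background, then hold it constant. If targets disappear, look for the expected 28 Da loss from the probe by mass spectrometry.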